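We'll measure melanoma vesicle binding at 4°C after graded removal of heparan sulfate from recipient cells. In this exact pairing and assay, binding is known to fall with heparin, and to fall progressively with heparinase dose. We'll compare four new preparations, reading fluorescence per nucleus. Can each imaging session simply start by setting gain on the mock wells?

Losing a few cells in the washes is no great concern, since you normalize to nuclei.

I'd hesitate if your expected direction came only from a blocker, whose other activities can masquerade as its target's role. The zinc chelator TPEN, for example, also removes copper and so confuses the two. Likewise, heparin can inhibit fibroblast vesicles whose binding doubles when heparan sulfate is digested, enough to saturate settings chosen on controls. Results vary among labs, so each pairing needs checking by digestion.

Yours already has that evidence. Removal itself lowers binding under your conditions, so the mock wells should be the brightest. Set gain on the brightest mock, just below saturation, hold it throughout the session, and express each dose relative to its paired mock.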